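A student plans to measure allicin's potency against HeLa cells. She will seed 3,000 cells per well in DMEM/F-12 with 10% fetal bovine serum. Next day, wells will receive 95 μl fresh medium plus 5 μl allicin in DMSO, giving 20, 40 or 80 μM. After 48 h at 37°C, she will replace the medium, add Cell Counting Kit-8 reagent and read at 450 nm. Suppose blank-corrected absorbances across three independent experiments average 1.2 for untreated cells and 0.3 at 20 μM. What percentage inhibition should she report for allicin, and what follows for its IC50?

We can do the arithmetic first: 1 − 0.3/1.2 gives a 75% drop in signal. To assign that to allicin, we need everything else added to the treated wells to be harmless.

So let's check the solvent. HeLa cells generally tolerate something like 0.25% DMSO, and at that level we would have little concern. Here, however, 5 μl of DMSO solution goes into a final 100 μl, which makes 5%, or about 0.7 M. Over 48 h, that is expected to suppress growth strongly and kill some cells. The untreated wells experience none of it.

Is that enough to matter? HeLa cells double roughly daily, so the controls could expand about fourfold during treatment. Growth arrest alone would then leave a quarter of the control signal, just what she sees. DMSO could therefore explain much or all of the drop. Direct interference with the CCK-8 reagent is unlikely because she replaces the medium, but that cannot undo two days of solvent exposure.

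She should therefore report no percentage inhibition for allicin from these data. The 75% describes allicin plus 5% DMSO, and it does not show that the IC50 is below 20 μM. We would repeat with more concentrated stocks diluted into medium, holding DMSO at about 0.1–0.25% in every well, including a vehicle control, and spanning roughly 1 to 160 μM allicin. Inhibition and IC50 should then be calculated against that vehicle control. Simply adding a 5% DMSO control would reveal the damage, but would still leave us measuring potency in badly stressed cells.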